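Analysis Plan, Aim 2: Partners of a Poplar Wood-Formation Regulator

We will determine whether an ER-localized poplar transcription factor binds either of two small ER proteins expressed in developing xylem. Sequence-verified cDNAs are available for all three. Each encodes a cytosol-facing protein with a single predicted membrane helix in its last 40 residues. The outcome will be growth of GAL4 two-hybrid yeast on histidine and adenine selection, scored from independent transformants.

Conventional practice is to express only the soluble domains, which can abolish a real signal if the anchor region binds or orients the partners. Because intact tail-anchored proteins can interact selectively in this system, our primary analysis will use full-length proteins with N-terminal GAL4 fusions and native stops, in both orientations. Parallel tests will delete the anchor from either partner and from both. Positives must show no growth with empty vectors or an unrelated ER tail-anchored protein. Precedent is limited, so we will report anchor dependence only where expressed deletions lose the signal.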